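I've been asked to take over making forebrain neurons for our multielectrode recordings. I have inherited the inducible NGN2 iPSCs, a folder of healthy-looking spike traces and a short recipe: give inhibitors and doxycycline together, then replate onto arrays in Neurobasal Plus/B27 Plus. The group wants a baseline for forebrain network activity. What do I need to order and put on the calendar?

I need ordinary Neurobasal and vitamin A-free B27 for the first week on the arrays. Neurons this young can still change regional identity, and going directly into Plus would raise HOXA1 and lower TBR1 despite my patterning. Those traces can't reassure me, because posteriorized neurons spike too. I'll book the change to Plus for day seven after replating.

I'll also move BMP, MEK and WNT inhibition to the six days preceding doxycycline, so forebrain identity is established first. Spare wells will let me check FOXG1, TBR1 and HOXA1 at two weeks.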